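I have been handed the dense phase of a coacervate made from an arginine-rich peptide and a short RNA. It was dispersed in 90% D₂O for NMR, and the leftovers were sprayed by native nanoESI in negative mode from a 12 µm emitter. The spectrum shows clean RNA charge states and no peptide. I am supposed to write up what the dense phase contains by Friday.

I cannot write "RNA only" yet. D₂O can nearly erase peptide signals in negative mode while sparing RNA, apparently by spreading them over sodium adducts. First I need a matched preparation in H₂O, at the same concentration and emitter size, with both samples recorded in both polarities without retuning. If the peptide appears in H₂O and its loss is mainly in negative mode, I will blame the solvent. The evidence covers few analytes, so I will replicate. For the existing sample, I will try 1 µm emitters, ammonium acetate or in-source activation, expecting partial recovery.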